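Slice a heat-set pea protein gel made with calcium, and you may find it pitted with air holes. These probably explain why it tests soft under compression. An analyst who records only hardness may conclude that calcium weakened the bonds between proteins, although the network could be just as strong.

Perception research has a comparable trap. When people classify fleeting, masked images by two rules, the rule that assigns the worst-seen images to one answer does better, probably because invisibility itself becomes informative. In both fields, an accident of preparation contributes to a score meant to measure something else.

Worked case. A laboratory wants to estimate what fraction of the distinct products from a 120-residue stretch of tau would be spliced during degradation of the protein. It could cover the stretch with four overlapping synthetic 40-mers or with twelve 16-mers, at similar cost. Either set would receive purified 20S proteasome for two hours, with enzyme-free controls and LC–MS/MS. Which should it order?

Dividing a continuous object introduces boundaries, and if boundaries affect the score, finer division means greater error. Like the holes or the uneven masking, synthetic ends come from the preparation. Products retaining one are about half spliced, probably because a single cut releases an end fragment, whereas internal products are roughly 13% spliced. With 24 ends rather than eight, the 16-mers would overstate splicing more, despite allowing fewer pairings each.

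Order the 40-mers. Their ends still contribute, so analyze terminal products separately and base the estimate on internal ones. Before digestion, search each peptide for synthesis faults, particularly deletions, which the proteasome can convert into apparent splices absent from enzyme-free controls. Exclude every product with a matching junction, and confirm the important remaining ones using independently synthesized substrate.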